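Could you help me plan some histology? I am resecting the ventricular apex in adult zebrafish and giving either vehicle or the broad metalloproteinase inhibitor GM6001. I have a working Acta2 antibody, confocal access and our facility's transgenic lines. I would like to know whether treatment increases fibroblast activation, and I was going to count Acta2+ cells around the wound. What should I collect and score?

Your priority is to identify fibroblasts independently of Acta2. After resection, zebrafish fibroblasts switch on postnb and fn1a/b with no detectable rise in acta2. GM6001 does increase interstitial Acta2+ cells, but they lack a col1a2 fibroblast reporter. Your count could thus miss real activation while crediting fibroblasts with another population's signal.

Use col1a2 or tcf21 reporter fish. Collect uninjured hearts, plus both treatment groups on days three and seven. Label Acta2, nuclei and an endothelial marker such as fli1a, since endocardium also transcribes col1a2.

Check that vascular smooth muscle stains, then leave it out. Classify about 650 cells per heart as reporter-only, Acta2-only, double-positive or negative. The fibroblast share is double-positive cells divided by all Acta2+ cells, and will probably approach zero.

Answer your activation question by comparing fibroblast numbers and their postnb and fn1a/b expression.

The overlap evidence covers just one reporter, one nonspecific inhibitor and the first week, so verify it with a second marker. Do not label unidentified cells "myofibroblast-like".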